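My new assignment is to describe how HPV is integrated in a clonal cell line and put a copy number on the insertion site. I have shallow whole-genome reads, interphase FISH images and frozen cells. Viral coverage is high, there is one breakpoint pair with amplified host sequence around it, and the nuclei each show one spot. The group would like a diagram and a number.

Ploidy × viral depth / baseline host depth gives me copies per cell, but I need copies at a site. An uninterrupted viral array could hold a few or most of them while exposing only two host junctions to sequencing. One spot would not rule that out, and neither would matching flank amplification.

I therefore need to divide the total before drawing anything, using cells of the sequenced passage. I will probe two Southern digests for virus. An enzyme with no viral site will reveal episomes. An enzyme with one site will separate genome-length fragments from the junction fragments expected of virus-host repeats. The junction fragments' fraction of the signal, times the total, is my estimate for those repeats.

Next comes fiber-FISH, with virus and flank in contrasting colors over a DNA stain. I will classify about a hundred viral fibers, taking care to include flankless ones, and see whether the longest alternating runs agree with my estimate. Any virus-only array gets drawn separately, with its location marked unknown, since fibers alone cannot place it.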